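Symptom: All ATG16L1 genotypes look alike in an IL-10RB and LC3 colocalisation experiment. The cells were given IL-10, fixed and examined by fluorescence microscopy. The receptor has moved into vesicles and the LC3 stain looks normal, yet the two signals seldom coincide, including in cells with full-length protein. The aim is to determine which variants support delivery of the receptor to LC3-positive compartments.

A quick reading would conclude that the receptor never reaches LC3, or that the WD40 domain is irrelevant. Both claims mistake low occupancy for low traffic. Many vesicles can pass through a compartment while few are inside at once, and this is probably what happens after IL-10 alone.

The remedy is to give bafilomycin A1 before the cytokine. Do not rule it out because it blocks ionophore-induced lipidation and LC3-associated phagocytosis. Those need the WD40 domain too, but IL-10RB responds differently: overlap rises with the drug, and the deficit in WD40-deleted cells emerges.

1. Set up full-length and WD40-deleted cells beside the variants, ideally with equal, stable LC3B expression. Performance with endogenous LC3 is uncertain.
2. Incubate them all for one to two hours in complete medium containing 75–100 nM bafilomycin.
3. Carry out any surface labelling next, on ice and with the inhibitor included.
4. Switch to warm medium with inhibitor and roughly 50 ng/ml IL-10, and allow 30 minutes initially.
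5. For LC3 immunostaining, fix for five minutes at −20°C in 100% methanol.
6. Determine what fraction of each cell's receptor vesicles is LC3-positive. List vesicle numbers too, because the deletion makes fewer early vesicles regardless of treatment.
7. Check for accidental overlap with the autophagosomes that build up. Offset one image channel and, where possible, examine cells given only the inhibitor.
8. Adopt the shortest exposure that reliably tells the controls apart, then normalise as (variant − deletion)/(full-length − deletion). If they remain indistinguishable, do not rank the variants.

This fix rests on limited evidence from engineered cells, so let your controls confirm it, and be cautious about small differences. It shows where the receptor goes without demonstrating lipidation of its own membrane. It also does not extend to every receptor: overexpressed IL-2Rγ can overlap with LC3 unaided, while IL-33R overlaps poorly even with treatment.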